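A biochemist would naturally assume that a sensor kinase mutant giving normal reporter output is a normal enzyme. In fact, a remnant of activity can switch the reporter fully, and the damage appears when the purified protein's self-phosphorylation is timed.

A neuroscientist might likewise call a brain region spared by a gene deletion because staining and behaviour look normal. Many neurons may nevertheless lack the receptor, probably masked by stained neighbours that possibly also sustain the behaviour. Neither field's readout falls in proportion to the loss.

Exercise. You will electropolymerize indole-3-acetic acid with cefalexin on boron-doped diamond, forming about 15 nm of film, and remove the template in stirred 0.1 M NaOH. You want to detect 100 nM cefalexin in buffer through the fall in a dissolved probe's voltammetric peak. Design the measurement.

Solution. This design also infers a partial loss from an output that may be satisfied with what remains. Paths through the film stand for active kinase or intact neurons, and rebinding closes only some. If the rest support nearly full current, a working imprint will seem empty.

The probe must therefore still be hindered after extraction. Which one qualifies is a fact about this polymer: ferricyanide does, while ferrocenedimethanol and hexaammineruthenium do not, although the unextracted film blocks all three. Those two probably transfer electrons farther, and the film's carboxylates don't repel them.

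Choose 10 mM ferricyanide at pH 7.4. Extract for 30 minutes and record I₀, which should remain clearly below the bare current. Rinse, incubate without probe for 30 minutes, rinse identically and record I. Report (I₀ − I)/I₀ for both imprinted and non-imprinted electrodes.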